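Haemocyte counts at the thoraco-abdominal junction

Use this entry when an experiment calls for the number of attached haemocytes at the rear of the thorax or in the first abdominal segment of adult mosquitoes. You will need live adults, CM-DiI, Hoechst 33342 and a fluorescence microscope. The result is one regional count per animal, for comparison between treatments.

**Finish counting before making any cut.** Dissection injures flight muscle, which then stains with CM-DiI and hides adjacent cells. Rinsing and fixation are not proven safeguards.

1. Inject approximately 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS. Use a small puncture outside the scoring area to limit local damage.
2. Hold the living mosquito at 27°C for 20 minutes so that its haemocytes become labelled.
3. Chill it and secure it whole, dorsal side up, with wings parted to expose the junction. Do not press on the thorax, as crushing can also injure fibres.
4. Count promptly through the cuticle. Fixed boundaries keep animals comparable, and visible nuclei help distinguish cells from debris.
5. When setting up, dissect and recount some scored animals. Subtract the dissected count from the intact count and look for newly bright muscle, because the loss must be estimated locally.
6. Check visibility in every group and keep the preparation constant, since depth and dark cuticle can still conceal cells.

Ordinary dissection remains acceptable further along the abdomen.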